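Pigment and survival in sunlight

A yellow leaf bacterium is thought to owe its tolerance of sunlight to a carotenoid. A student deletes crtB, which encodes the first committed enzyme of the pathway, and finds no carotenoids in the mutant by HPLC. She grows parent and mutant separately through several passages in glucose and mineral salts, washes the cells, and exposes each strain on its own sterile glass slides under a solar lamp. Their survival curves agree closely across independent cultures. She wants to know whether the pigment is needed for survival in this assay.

She can conclude that the pigment is dispensable under these conditions.

An early deletion needs further scrutiny when the mutant is tested somewhere that could supply a pathway intermediate. Its later enzymes are still present, so material from a host, a neighboring microbe or a complex substrate may let it finish a product that it cannot make in pure culture. In such settings, one adds a downstream deletion and tests whether feeding the intermediate restores production.

Here, each strain was grown alone on glucose and salts, washed, and placed on sterile glass. Nothing in that history supplies phytoene or a later carotenoid precursor. The HPLC result therefore applies to the cells under the lamp, and the ordinary comparison of parent and mutant is sufficient.

Divide each viable count by that of the same strain's unexposed control, and plot the logarithm of this fraction against light dose. Confirm that the doses caused measurable killing, then report the difference between strains with its confidence interval. Restrict the conclusion to this assay, since survival on a leaf has not been tested.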